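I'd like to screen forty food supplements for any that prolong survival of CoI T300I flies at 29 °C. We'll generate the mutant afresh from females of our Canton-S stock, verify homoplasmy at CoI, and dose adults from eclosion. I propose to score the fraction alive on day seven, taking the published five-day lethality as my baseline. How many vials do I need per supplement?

Any number I gave you would rest on a baseline measured in a different maternal lineage. Mutations can owe their severity to otherwise innocent variants inherited alongside them, and rebuilding one elsewhere may drop the very variant that made it harmful.

Here, your Canton-S mothers determine that accompanying sequence. If it suppresses the mutation, nearly all the untreated flies will be alive on day seven. Compared with the published baseline, every supplement would look like a cure. Compared with your own untreated vials, none would, and extra replicates couldn't help.

The lethality of T300I requires leucine at position 109 of the mitochondrial CoIII subunit. Proline rescues it and is the commoner residue, so an unchecked stock will probably give you nothing to treat. Don't go by the stock's name. Compare your culture's mitochondrial coding sequence with the original mutant's, and select a matching donor homoplasmic for leucine. Keep that lineage on the mother's side throughout, and confirm both positions in the finished line. Then put a few untreated vials at 29 °C beside donor controls. When the mutants die within five days, use that pilot's variation between vials to calculate your replication.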